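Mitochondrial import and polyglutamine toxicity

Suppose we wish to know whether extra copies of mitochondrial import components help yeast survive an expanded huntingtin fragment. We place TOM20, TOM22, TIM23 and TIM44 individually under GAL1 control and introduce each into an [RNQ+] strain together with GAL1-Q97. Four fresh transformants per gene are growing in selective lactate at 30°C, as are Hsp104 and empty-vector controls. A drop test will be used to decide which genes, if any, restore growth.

The answer can depend on how the cells spend the night before plating. If they first meet galactose on the agar, most contain Q97 aggregates within several hours, while the candidate protein is still accumulating. Even Hsp104 may then produce mere dots of growth, easily mistaken for spontaneous escapers.

We therefore divide each culture, leaving half in lactate and giving half an overnight incubation in selective 2% galactose. Both are adjusted to equal density and spotted in tenfold steps on selective galactose and glucose. A hit grows uniformly and reproducibly after preinduction, while similarly treated empty vector remains inhibited. Glucose spots may differ because some cells die overnight.

The dots on the direct plates should be tallied as well. When they appear repeatedly with one gene and not with empty vector, they support suppression. Gradual depletion of Rnq1 seeds, followed by outgrowth, probably explains both patterns, although the evidence is slim. We check by piloting both routes with the controls and fractionating Rnq1, and we confirm hits by retransformation and continued Q97 expression.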